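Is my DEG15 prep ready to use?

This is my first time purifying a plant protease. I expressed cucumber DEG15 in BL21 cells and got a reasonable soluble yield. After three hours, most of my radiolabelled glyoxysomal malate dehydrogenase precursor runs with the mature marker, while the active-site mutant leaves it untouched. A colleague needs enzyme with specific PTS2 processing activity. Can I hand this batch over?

Test it on thiolase and glyoxysomal citrate synthase precursors, and release it only if both give discrete mature bands absent from buffer and mutant controls. Your present substrate has such a sensitive junction that unrelated proteases, and DEG15 acting nonspecifically, also generate the right product. The mutant merely tells you that DEG15 did the cutting.

Spin the labelled precursors at 50,000 × g for 20 minutes, then combine 10 µL with 10 µL of fresh, gel-checked enzyme. Incubate at 30°C for three hours and overnight, using 2 mM calcium plus calmodulin in one set and 2.5 mM EDTA/EGTA in another. Load mature markers too. Less processing in the chelator set would be encouraging.

Don't be surprised if neither precursor is processed. Bacterial DEG15 can be soluble and proteolytic yet lack specific activity, even with calcium and calmodulin. These conditions aren't validated, so borrow plant-derived dimer as a positive control if possible. If your batches keep failing, your colleague would do better to study function by complementing a deg15 knockout plant.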